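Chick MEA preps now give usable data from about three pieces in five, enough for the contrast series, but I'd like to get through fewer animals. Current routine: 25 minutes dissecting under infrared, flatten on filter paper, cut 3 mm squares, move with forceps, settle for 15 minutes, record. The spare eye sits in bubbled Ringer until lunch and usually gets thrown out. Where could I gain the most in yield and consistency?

Your biggest gain is probably the spare eye. Open it straight away, remove the vitreous and keep the eyecup dark in carbogenated Ringer at room temperature, since an intact eye gets little oxygen from the bath. Record from it that morning, on a second rig if available.

Next, round off your squares and reduce handling damage. In chick retina, corners and small injuries tend to trigger spreading depression, which can silence the whole piece. Use a fresh blade on an area that never folded during flattening, even if the piece ends up smaller, and move pieces by their paper backing or with a wide-bore pipette. Try about 3 mM magnesium during dissection, washing it out before the contrast series.

Get the first piece into fresh solution within about 10 minutes, then allow 30 to settle. How much rounding alone helps is uncertain, so log shape, region, time since death and any clouding for each piece to see what predicts failure.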